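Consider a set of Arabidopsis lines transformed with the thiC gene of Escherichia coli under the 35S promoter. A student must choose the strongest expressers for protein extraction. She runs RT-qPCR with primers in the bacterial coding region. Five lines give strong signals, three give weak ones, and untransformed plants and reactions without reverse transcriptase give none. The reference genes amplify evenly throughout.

Normalize to the reference genes, calibrate to a weak but confirmed expresser, and take the five strong lines forward.

Coding-region assays mislead when they also detect the plant's own transcript. With extra copies of Arabidopsis THIC and THI1, both native genes can apparently be turned down, leaving normal totals despite a more than tenfold rise in free thiamin. Such lines need transgene-specific assays and individual vitamer measurements. Here the gene is bacterial and untransformed plants give no signal, so the primers already report the transgene alone. The ranking stands.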